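Growth tests in buffered broth are meant to reveal how organic acids affect bacteria. Yet strong phosphate buffer, harmless by itself, can greatly deepen an acid's inhibition, possibly by raising ionic strength. A buffer-only control gives no warning.

Similarly, an inhibitor screen may detect an enzyme's product by its displacing a dye from a molecular cage. The inhibitors' solvent, DMSO, is plentiful enough to empty the cage despite binding weakly. Both methods depend on a bulk ingredient assumed to be passive.

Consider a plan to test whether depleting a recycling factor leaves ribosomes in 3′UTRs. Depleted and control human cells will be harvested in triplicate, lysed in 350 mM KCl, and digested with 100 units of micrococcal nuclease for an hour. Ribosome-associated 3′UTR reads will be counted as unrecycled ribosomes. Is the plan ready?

One concentrated component is shared by all tubes, so no control exposes its influence. KCl stands where phosphate and DMSO stood, and digestion is the process at risk. Far from being washed away, 3′UTR footprints can be more abundant at 350 mM than at 100 mM. They are sensitive to digestion, which salt probably slows. Controls could thus carry a large background that obscures the depletion's effect, and these fragments need not all be unrecycled ribosomes.

Because results vary among laboratories, a pilot comes first. Split both lysates between 100 and 350 mM KCl, try 100 and 600 units at each, and calculate the 3′UTR share. Check whether the depletion's effect persists, then fix salt and dose together.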